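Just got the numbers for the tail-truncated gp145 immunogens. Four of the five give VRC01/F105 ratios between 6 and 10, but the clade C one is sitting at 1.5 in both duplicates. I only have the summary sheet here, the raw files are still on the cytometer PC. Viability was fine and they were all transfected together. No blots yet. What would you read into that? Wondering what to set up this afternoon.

My best bet is that the clade C construct is poorly cleaved or more open, exposing the F105 epitope. But a ratio of 1.5 could also mean weak VRC01 binding, or expression so low that you're dividing background by background.

Pull the individual medians off the cytometer first and compare them with mock. High F105 with decent VRC01 points to cleavage or conformation. If both are near background, measure expression independently, since a cleaved Env with a shielded CD4 binding site can look the same. If that's low too, check the plasmid prep and sequence. If only VRC01 looks low against the other four, check the isolate's sensitivity in CATNAP, since some clade C strains are resistant, though even sensitive ones may stain poorly.

This afternoon, I'd transfect the clade C construct and one good performer, each with and without furin at about 4:1 Env to furin DNA, plus mock and a cleavage-defective control if you have one. At 48 hours, stain with your usual pair, PGT151 for cleaved trimer, and 17b for opening. Normalize each to expression, using PGT121 or HIVIG, because clade C often lacks the 2G12 epitope. Save pellets for a reducing blot and supernatants to check for shedding.

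If PGT151 is already strong and F105 weak, keep the construct whatever its ratio. If furin lowers F105 and raises PGT151, cleavage was limiting, and an optimized furin site is worth making. If it's cleaved but still binds F105 and 17b, try stabilizing mutations or a longer tail, as truncation opens some Envs.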